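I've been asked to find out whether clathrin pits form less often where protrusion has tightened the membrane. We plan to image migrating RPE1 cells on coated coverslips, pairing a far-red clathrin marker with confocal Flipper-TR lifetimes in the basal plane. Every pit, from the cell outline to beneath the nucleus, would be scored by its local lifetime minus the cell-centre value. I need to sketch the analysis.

Pits within 1–2 µm of the outline would score high even at retracting edges, since that strip stays elevated without protrusion. The gradient I want runs more than 10 µm back from the front. I'll therefore start with photon-weighted lifetime profiles from protruding and retracting edges. If both begin high but only the protruding one continues downward, I'll try fitting 3–11 µm, an untested range that I'll shift to suit the profiles. I'll compare pit formation per unit area along that stretch, and tabulate the outermost pits on their own.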